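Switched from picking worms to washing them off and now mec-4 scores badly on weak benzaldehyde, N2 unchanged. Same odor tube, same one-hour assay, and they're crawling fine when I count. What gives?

My best bet is clumping. Washed mec-4 worms tend to stay in clumps for about 15 minutes while N2 sets off, and a weak benzaldehyde source may have faded by the time they get going. Crawling well at the count doesn't exclude this, so watch a plate just after loading.

Put both strains on plates with no odor or azide and wait 15 minutes, or longer for both if clumps remain. Add odor and solvent, then azide 5 minutes later, since azide at the outset could trap wanderers. Count after a fixed time of more than two hours, scoring (odor − control) / (odor + control).

Check the wash itself too. Long spells in buffer, spinning or a lingering droplet can hold a sluggish strain at the origin. Let them settle by gravity, keep washing to about ten minutes, and wick the drop away promptly. Carried-over bacteria will also keep them there, so use three washes, until the liquid is clear. Finally, washing collects larvae and older animals that you used to pass over, so synchronize the cultures and score only young adults.

To confirm the cause, split one culture of each strain four ways: picked, washed, washed with the wait, and washed then picked onto the assay plate. Run three plates each, and count worms at the origin, odor and control at 10, 20 and 60 minutes and at the end. If waiting restores mec-4, it was the late start. If only picking after washing does, the cause is lost stimulation from the pick or what arrives with the drop. Prodding washed worms in place will distinguish those two. If neither restores them, shorten the time in buffer.

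In your existing counts, if the mec-4 worms that reached a spot chose benzaldehyde as reliably as N2 did, smell is probably fine. A poorer split is inconclusive, because late starters met an older gradient.

Should washing keep penalizing them, go back to picking for every strain, via an unseeded plate to shed food, though smaller numbers are noisier. Either way, don't pool results from the two methods.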